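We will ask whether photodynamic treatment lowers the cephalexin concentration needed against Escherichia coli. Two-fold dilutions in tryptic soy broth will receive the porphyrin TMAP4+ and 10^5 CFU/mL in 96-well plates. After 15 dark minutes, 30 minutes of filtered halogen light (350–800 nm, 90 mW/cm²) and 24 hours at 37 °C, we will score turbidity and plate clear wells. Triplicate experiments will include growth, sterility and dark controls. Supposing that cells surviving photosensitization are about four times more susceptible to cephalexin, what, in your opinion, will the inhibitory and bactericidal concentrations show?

The first thing I would weigh is whether illumination destroys cephalexin, since losing half would hide one dilution of benefit. Cephalexin absorbs near 260 nm and negligibly above 350 nm, so direct photolysis should be slight. Singlet oxygen could attack its sulfur, but micromolar porphyrin under your lamp should sustain only roughly 10^-12 to 10^-11 M. With a rough rate constant of 10^6 per molar per second, 1,800 seconds would remove about 2% or less. Broth also supplies millimolar oxidizable amino acids against tens of micromolar drug, and these can consume the roughly 0.2 mM dissolved oxygen, slowing the chemistry further. Destroying half the antibiotic is unlikely.

Timing matters too, because the light stops after 30 minutes, while cephalexin kills growing cells over hours. Damage repaired within a generation or two could leave the 24-hour endpoint unchanged. However, the drug is already present when survivors resume growth, and I take your fourfold figure to describe their susceptibility during that exposure. Rapid recovery would be an explanation to pursue if the shift fell short.

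Finally, photodynamic killing reduces the inoculum. A well holds roughly 20,000 cells, so even 90% killing leaves 2,000, which need only about three extra doublings to catch up. That would barely affect turbidity at 24 hours. It would contribute one of the three logs defining the bactericidal endpoint, so count survivors in illuminated porphyrin wells without antibiotic. Plate 100 µL from clear wells, since the cutoff of 100 CFU/mL then corresponds to ten colonies.

On your supposition, I expect the MIC to fall about fourfold, or two wells, relative to cephalexin alone and the dark combination. For example, 16 µg/mL would become 4 µg/mL. The bactericidal concentration should fall similarly, probably remaining at or one dilution above the new MIC.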